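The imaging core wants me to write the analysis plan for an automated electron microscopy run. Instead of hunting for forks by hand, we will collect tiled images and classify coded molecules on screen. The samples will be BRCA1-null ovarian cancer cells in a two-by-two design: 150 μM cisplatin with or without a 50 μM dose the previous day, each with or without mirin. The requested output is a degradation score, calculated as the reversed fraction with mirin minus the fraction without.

The previous day's dose is what catches my eye, because it changes what that subtraction can mean. With one dose, fiber tracts shorten and mirin rescues both tracts and reversed forks. With two, mirin still restores reversed forks although tracts are intact. Automated imaging will give me a positive score either way.

Pre-dosed cells more likely form fewer reversed forks than lose them. Mirin might push repriming forks into reversal, or it might block nibbling below fiber resolution and separately keep gaps invisibly small.

I'll request fibers for all four conditions and an unchallenged reference, measuring the first label on at least 150–200 two-color fibers each. I'll also add a scoring field for daughter-arm gaps, junction excluded. If pre-dosed tracts are intact, the first follow-up will be the same four conditions in BRCA-proficient cells. Low reversal lifted by mirin would favor rerouting, while high, steady reversal would decide nothing.

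I'm renaming the output "mirin-sensitive reversal" and reserving "degradation" for conditions where mirin prevents tract shortening.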